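An assay undercounts whenever its signal needs something beyond the event being studied. When cellular recycling is blocked in plant roots, for instance, proteins can lose their fluorescent spots while staying on membranes, possibly because they are too thinly spread to show. A spot requires clustering as well as attachment, and photographing more roots would only repeat the error. Keep that in mind when booking a project like this one.

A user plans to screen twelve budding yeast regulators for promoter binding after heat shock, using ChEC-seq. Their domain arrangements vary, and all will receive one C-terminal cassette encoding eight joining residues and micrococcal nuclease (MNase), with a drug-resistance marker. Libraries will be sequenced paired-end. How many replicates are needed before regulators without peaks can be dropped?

No replicate number can be chosen until we know what a peak requires. Promoter binding corresponds to membrane attachment, and cleavage to the visible spot. The extra demand this time is that MNase can touch the DNA. A regulator that holds it too far off could be blank in every replicate, and be dropped with misplaced confidence.

The evidence covers few proteins, but a fusion that cuts well with about 33 linker residues can fail with eight, probably for this reason. Nor does shortening reliably narrow the cuts or expose orientation.

We therefore ask you to rebuild the cassette with about 33 residues, keeping 3×FLAG ahead of MNase. If direction matters, tag whichever end lies nearer the DNA. Pilot each fusion against free nuclear MNase, looking for roughly eightfold or greater enrichment at known sites over random regions. Then spend your replicates on samples stopped about 30 seconds after calcium addition, and budget for separate validation of any late peaks lacking good motifs.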